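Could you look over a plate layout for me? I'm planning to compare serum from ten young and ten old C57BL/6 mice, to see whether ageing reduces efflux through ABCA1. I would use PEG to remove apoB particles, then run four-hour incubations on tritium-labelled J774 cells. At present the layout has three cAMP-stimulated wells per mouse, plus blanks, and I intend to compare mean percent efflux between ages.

Add three wells without cAMP for every mouse, with their own blanks. Your present layout mostly measures efflux that would occur unstimulated. Expect cAMP to supply at most about a fifth of the total, two percentage points or less, so an age effect on that portion could pass unnoticed. For each animal, calculate blank-corrected stimulated efflux minus blank-corrected unstimulated efflux, keeping any negative values. Use pilot variation to choose enough wells and mice to resolve a fraction of a point. Then show both totals and test the age effect on the difference, your proxy for ABCA1.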